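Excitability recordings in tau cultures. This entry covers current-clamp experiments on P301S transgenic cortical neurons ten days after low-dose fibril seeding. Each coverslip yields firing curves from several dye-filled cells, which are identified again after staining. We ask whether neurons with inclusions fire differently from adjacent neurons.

1. Compare inclusion-negative neighbours with unseeded P301S neurons, because impaired controls shrink real differences.
2. Pilot AT8 on seeded and unseeded coverslips, fixing in 4% paraformaldehyde before permeabilising. Extraction can hide widespread seed-induced staining, but reports are mixed, so check ours.
3. If the cultures separate, skip extraction and score blind as inclusion-bearing, early-pathology (diffuse or punctate signal above unseeded baseline) or apparently unaffected. This keeps early pathology out of the controls.
4. If both stain strongly, use MC1, pFTAA or extraction without an early class, since diffuse AT8 then says little about seeding.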